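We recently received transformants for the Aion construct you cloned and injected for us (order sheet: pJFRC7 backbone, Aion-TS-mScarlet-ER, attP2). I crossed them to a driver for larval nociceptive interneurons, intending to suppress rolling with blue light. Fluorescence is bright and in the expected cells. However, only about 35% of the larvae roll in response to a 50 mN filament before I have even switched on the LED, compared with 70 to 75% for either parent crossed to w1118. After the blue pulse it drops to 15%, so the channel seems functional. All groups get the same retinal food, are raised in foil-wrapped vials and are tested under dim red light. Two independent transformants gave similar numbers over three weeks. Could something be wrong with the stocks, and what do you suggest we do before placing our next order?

The stocks are probably as ordered, given that two transformants agree. My best bet is too much expression. pJFRC7 carries 20xUAS, and the TS and ER signals deliver Aion to the membrane efficiently, so the combination can impair behavior before any blue light. For this Aion construct, 5xUAS is the better starting point.

The mechanism is uncertain, so separate these causes:

- Strong expression may be burdening the cells. This is likelier if rolling stays low after orange light and without retinal. Meanwhile, rear cooler or restrict expression with tub-GAL80ts.
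- Dark leak or prolonged activation may have altered the circuit. Suspect this if orange fails but larvae raised without retinal roll normally, and try feeding retinal for only the last 24 hours.
- Stray light during collection or sorting may open Aion for many minutes, and dim red won't reliably close it. Try 590 to 595 nm at roughly 1 mW/mm² for 10 to 30 seconds, treating controls identically.

One experiment covers all three. Raise larvae with and without retinal, then test separate groups untreated, after orange, and after orange followed by blue.

Hold the order until you have that result. If orange fully restores rolling, keep these stocks, reset before every trial, cover screens and check fluorescence afterward. Otherwise, order the same insert in a 5xUAS backbone such as pUAST-attB, again at attP2, and recheck baseline, inhibition and recovery with your driver. If you don't need silencing to outlast the light, existing UAS-GtACR1 stocks are the simplest fallback.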